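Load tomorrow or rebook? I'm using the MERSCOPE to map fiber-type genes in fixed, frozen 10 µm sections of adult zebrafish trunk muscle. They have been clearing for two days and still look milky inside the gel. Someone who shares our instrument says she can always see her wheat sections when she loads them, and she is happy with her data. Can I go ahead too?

I would rebook unless they turn transparent by tomorrow. Your colleague's tissue has cell walls that withstand protease and detergent, which probably explains why it stays visible. For her, timed digestion followed by checks of background fluorescence and nuclear staining makes sense. Fish muscle has no such walls, so milkiness suggests unfinished clearing and the standard endpoint applies. Continue with the manufacturer's protocol, consult its guidance for resistant tissue if progress stalls, and stain and load once the sections are transparent.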